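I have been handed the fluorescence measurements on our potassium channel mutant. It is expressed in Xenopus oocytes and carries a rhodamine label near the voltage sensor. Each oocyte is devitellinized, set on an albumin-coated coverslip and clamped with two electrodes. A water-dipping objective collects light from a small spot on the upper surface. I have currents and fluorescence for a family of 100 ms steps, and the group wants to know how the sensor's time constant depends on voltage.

Before fitting anything, I need to know whether the membrane giving the light follows the voltage that the electrodes report. A peeled oocyte on a coverslip makes me pause, because its underside can seal against the glass and charge slowly through a very thin film of saline. Albumin adds too little space to prevent that. If I were imaging that face by total internal reflection, I would hold it off the glass with a hydrated cushion of high-molecular-weight polyethylenimine.

But our light comes from the top of the cell. That membrane faces open bath, so its charging current has no narrow gap to cross. A cushion would do nothing for the spot we observe, and the existing coverslips are fine.

I will therefore do the ordinary analysis. I will correct for bleaching, express each response as ΔF/F and average repeats at each voltage. Then I will fit exponentials, starting once the recorded voltage has settled, and plot the time constants against voltage, treating any component as fast as the clamp as unresolved.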